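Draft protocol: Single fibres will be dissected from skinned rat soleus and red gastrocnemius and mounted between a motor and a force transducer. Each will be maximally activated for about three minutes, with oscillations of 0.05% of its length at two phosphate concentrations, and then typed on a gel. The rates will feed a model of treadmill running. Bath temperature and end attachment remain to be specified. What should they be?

Comments: You need numbers that apply in a warm animal, from material that is conventionally kept cool for its own safety. A safe limit, though, is found with some particular handling, and may shift when the handling is gentler. For fast fibres, warm damage probably owes much to the attachments and to imposed movement, and you impose very little. Accepting the convention could give your model the wrong response altogether. In human MHC IIA fibres, phosphate combined with acidosis slows kinetics at 25°C and speeds them at 37°C.

Human MHC I and IIA fibres both endure about three minutes of activation at 37°C, with around 5% or fewer excluded, when handled as below. Rat fibres may do likewise, but that needs checking, especially for IIX and IIB. Before settling for a cool bath or ordering extra animals, run this pilot:

1. Fix both ends with glutaraldehyde, 1–2 mm apart, and put fresh T-clips on the fixed regions.
2. Activate once at 15°C, relax, and reset sarcomere length.
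3. Warm to 37°C in relaxing solution over 1–2 minutes, pre-activate, and record at your planned amplitude.
4. Exclude fibres with poor fits or over 10% tension loss, and size the study from each type's exclusion rate.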